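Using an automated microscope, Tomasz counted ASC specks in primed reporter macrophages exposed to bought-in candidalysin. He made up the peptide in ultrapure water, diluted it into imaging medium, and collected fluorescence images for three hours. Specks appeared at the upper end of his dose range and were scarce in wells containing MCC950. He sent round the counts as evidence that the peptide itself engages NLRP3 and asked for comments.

The counts may be accurate, but they cannot reveal what provoked the specks. Water tends to leave this hydrophobic peptide largely undissolved, and macrophages that swallow microparticles can assemble NLRP3 inflammasomes in response. MCC950 would block that too. Undissolved material also makes the peptide seem less active than it is, encouraging higher doses and still more particles.

I would ask Tomasz to switch to brightfield and inspect cell-free working dilutions at 200×, alongside vehicle and a soluble peptide. Above all, he should remake the stock from dry powder in neat DMSO at 1 mM. He can then titrate from about 0.1 µM, expecting the useful range to lie near or below 1 µM, and hold DMSO at 1% throughout if the cells tolerate it.

Both stocks should be imaged with and without 2 µM MCC950, with IL-1β and LDH measured from the same wells. If only the sample containing particles depends on NLRP3, he should withdraw the claim. Experience varies between laboratories, and the supporting evidence comes from one cell line, so he needs that comparison in his reporter cells.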